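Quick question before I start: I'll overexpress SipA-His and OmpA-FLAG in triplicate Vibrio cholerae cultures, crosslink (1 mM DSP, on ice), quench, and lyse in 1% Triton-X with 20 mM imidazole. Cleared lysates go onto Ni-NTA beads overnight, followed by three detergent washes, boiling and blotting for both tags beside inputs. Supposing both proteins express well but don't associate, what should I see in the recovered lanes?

I start with what the resin selects. SipA-His should bind well in 20 mM imidazole and Triton, while OmpA-FLAG has no affinity tag for nickel and needs some other route onto the beads.

Could OmpA stick by itself? It is an overexpressed membrane protein, the incubation is long, and boiling releases everything on the beads, including aggregates. Against that, FLAG is not a nickel-binding tag, the imidazole competes with weak binding through scattered histidines, and clearing followed by three detergent washes removes most insoluble or loosely held protein. To mimic an interaction, enough would have to survive to give a substantial band relative to input. A trace on a long exposure is plausible, but I see no particular reason to expect more. An OmpA-FLAG culture without SipA-His, processed identically, would measure that background and would be needed to interpret any positive result.

I also wonder whether DSP could join two abundant envelope proteins that merely collide. Its spacer is only about 1.2 nm, so suitable amines must come very close while the reagent is still active. Chance encounters should be spread over many different neighbours, and quenching before lysis prevents new links in the extract. At 1 mM on ice, I would expect this to capture only a very small fraction of the OmpA.

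If they don't associate, you should therefore see a strong SipA-His band in the recovered lanes and no OmpA-FLAG, or at most a faint background trace, with both proteins clearly present in the inputs. Take those inputs from the cleared lysate, so that they show OmpA was solubilised and available. Boil in reducing sample buffer to cleave the DSP, so that SipA runs at its monomer size and any crosslinked OmpA is not hidden higher up the gel.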